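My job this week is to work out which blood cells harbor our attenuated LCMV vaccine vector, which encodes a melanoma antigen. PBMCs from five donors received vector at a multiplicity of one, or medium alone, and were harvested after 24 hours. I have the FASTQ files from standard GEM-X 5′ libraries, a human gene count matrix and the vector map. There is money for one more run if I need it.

My first instinct was to rerun with custom primers, since LCMV RNAs lack poly(A) tails. But the kit's ordinary oligo-dT captures them anyway, so the reads should already be in my files. The human reference simply gave them nowhere to map.

I'll append the NP, GP, L, Z and antigen coding sequences as genes, realign everything, and score any cell with a vector count as positive. Tallying by donor and cell type, I expect roughly a third of monocytes to qualify. I'll check mocks, lymphocytes and empty droplets for background.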